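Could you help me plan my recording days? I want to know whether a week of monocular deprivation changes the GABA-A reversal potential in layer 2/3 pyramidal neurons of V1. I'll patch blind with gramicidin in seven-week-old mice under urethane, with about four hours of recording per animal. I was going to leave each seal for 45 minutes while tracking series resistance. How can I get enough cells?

Replace the pipette whenever series resistance is still above 100 MΩ 10 minutes after the gigaseal. If it is below that but still dropping, let it level off, then record.

That rule goes with a particular mix. Immediately before recording, bring your internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add gramicidin A from 4 mg/mL DMSO stock to 80 μg/mL, vortex for 40 seconds, sonicate for 20 seconds, and back-fill.

Prepared this way, successful patches in your preparation drop about twentyfold, to around 50 MΩ, inside 10 minutes. Experience suggests the stragglers don't become usable, so your plan would probably waste 35 minutes on each. Some might mature if held long enough, and restarting is a workable default without being a proven improvement.

Don't mistake the quick drop for break-in. Intact cells under urethane typically reverse near −80 mV, whereas rupture produces an abrupt, persistent move toward 0 mV.

Log every attempt, remake the solution if most seals fail to perforate, and set your timer for 10 minutes.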